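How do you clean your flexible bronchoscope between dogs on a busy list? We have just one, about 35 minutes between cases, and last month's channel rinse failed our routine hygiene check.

With that failed rinse, I'd withdraw the scope until it has been leak tested, fully reprocessed and cultured clear. Sample the rinse water too. A repeat failure warrants servicing for channel damage or biofilm.

Between dogs, immediately wipe it and suction detergent through. Leak test, remove the valves, brush the channel and ports in enzymatic detergent, and rinse. Immerse with the channel filled in a compatible high-level disinfectant, typically 0.55% ortho-phthalaldehyde for 12 minutes at 20 °C, or peracetic acid as labelled. Rinse three times with sterile water, then flush with 70% alcohol and air. Dry thoroughly before hanging overnight.

That takes roughly 35 to 45 minutes, so book longer gaps or alternate with other procedures. Put suspected infections last, and keep a single-use scope as backup.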